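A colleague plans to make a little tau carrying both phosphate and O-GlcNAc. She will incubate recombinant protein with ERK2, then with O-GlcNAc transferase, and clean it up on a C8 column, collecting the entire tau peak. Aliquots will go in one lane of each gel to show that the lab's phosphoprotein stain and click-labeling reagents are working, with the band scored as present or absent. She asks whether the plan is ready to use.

The band only has to be present or absent, so the proportion of molecules carrying sugar need not be high or even known. She is collecting the whole peak, and the column serves only as a cleanup.

Reaction order becomes a concern when someone relies on that column to raise sugar occupancy. C8 enriches the glycosylated forms of unphosphorylated tau, whereas after phosphorylation the evidence, though limited, shows no enrichment detectable by MALDI-TOF. Someone needing high occupancy can glycosylate, keep the rich fractions, recycle the poor ones and only then add kinase. Two rounds of that cost about two thirds of the protein.

She has no reason to pay that price. The transferase still works on phosphorylated tau, and heavy ERK2 treatment actually raises sugar incorporation about 1.4-fold. A partly glycosylated mixture supplies a target for both of her detection reagents.

The plan is approved as written. She should phosphorylate, glycosylate, collect the peak, and confirm both signals on the first gel before aliquoting.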